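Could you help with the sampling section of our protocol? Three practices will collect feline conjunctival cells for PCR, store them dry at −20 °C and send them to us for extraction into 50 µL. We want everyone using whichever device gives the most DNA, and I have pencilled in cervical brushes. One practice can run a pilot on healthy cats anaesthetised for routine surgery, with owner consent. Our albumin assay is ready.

Pencil in a small flocked swab instead. In healthy cats it should provide approximately fivefold more conjunctival host DNA. A brush's stiffness loosens cells, but says little about contact, retention or release during extraction. Evidence beyond one pair of products and one workflow is lacking, so use the pilot as follows.

1. Enrol 28 eligible cats, which gives about 80% power for one cycle if the differences have an SD of 1.8. Replace any with infection or inflamed eyes.
2. Collect a swab and a brush sample from each, following a randomised left-right schedule.
3. Freeze, ship and extract both exactly as the practices' samples will be handled.
4. Run duplicate albumin reactions with a standard curve. Check for inhibition by confirming that tenfold dilution delays each sample type by about 3.3 cycles.
5. Compute each cat's ΔCt as brush minus swab, inspect for normality and perform a paired t-test. Relative swab yield is (1 + E)^(mean ΔCt), with efficiency E expressed as a fraction.

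Describe the outcome as host DNA recovery, since this pilot cannot establish diagnostic sensitivity or smear quality.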